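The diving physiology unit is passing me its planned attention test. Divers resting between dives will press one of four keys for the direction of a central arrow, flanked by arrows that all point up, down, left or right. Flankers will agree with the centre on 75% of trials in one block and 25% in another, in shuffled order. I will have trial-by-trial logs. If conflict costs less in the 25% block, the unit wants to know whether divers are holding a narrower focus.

A quick verdict of narrowed focus could misread the benefit of repetition. In first blocks of three-colour keypress Stroop, the block effect disappears after adjusting for whether the distractor last required the same response. Labs vary on this, and its share in flanker tasks is still open. If arrows behave likewise, I would overstate control.

So before filtering, I'll find each flanker direction's last appearance within the diver's block, however remote, coding +0.5 for the same required key and −0.5 otherwise. I'll compare multilevel `congruency * block_type` fits with and without that code on the same trials before interpreting anything.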